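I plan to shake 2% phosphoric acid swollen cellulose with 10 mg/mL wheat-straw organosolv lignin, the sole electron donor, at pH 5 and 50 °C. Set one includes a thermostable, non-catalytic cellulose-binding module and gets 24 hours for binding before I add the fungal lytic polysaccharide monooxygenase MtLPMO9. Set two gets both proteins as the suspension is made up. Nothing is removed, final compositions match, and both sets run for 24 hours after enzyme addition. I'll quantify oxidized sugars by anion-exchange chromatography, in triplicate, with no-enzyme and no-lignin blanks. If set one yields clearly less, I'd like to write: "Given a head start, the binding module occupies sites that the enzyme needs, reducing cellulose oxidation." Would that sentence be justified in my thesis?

Let's see what could make set one lower. The final compositions match and the enzyme gets 24 hours in both, so dose and reaction time are covered. The module is thermostable, which makes unfolding a minor worry, and your no-enzyme blank will reveal lignin peaks masquerading as oxidized sugars.

But what else happens during that head start? The lignin spends a day shaking with oxygen at 50 °C, so the enzyme meets aged lignin in set one and fresh lignin in set two. And lignin is your only electron donor. Its most reactive phenolics can oxidize, soluble fragments can leach out, and its reaction with oxygen can generate hydrogen peroxide, which drives the enzyme at low levels and inactivates it in excess.

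Could that be too small to matter? Oxidation is slower at pH 5, and 10 mg/mL is plenty of lignin, but only a small, accessible fraction may be doing the work. Ageing could push the yield either way, so set one could come out clearly lower even if the module blocked nothing. The swollen cellulose might also aggregate over that extra day.

Would the blanks catch this? Without enzyme, or without donor, you expect little product whatever the age of the suspension, so they wouldn't. Triplicates would just reproduce the difference.

What you need is for both suspensions to have the same history. Then a lower yield would be attributable to the module's head start, with site occupation a reasonable interpretation, though not something you measured.

So the sentence isn't justified as planned. Shake set two's cellulose and lignin for the same 24 hours before adding both proteins together. If set one still yields clearly less, write: "Preincubation with the binding module reduced cellulose oxidation, consistent with occupation of sites that the enzyme needs."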